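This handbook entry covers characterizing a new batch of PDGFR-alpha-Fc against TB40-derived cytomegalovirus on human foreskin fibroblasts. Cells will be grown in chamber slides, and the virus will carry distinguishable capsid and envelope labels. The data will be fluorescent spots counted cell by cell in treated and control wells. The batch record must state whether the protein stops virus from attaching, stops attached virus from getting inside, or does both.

The number of particles a fibroblast retains at 37°C falls by about half with this decoy, even though binding on ice seems unaffected. The cold observation is thin and was not matched to the warm one. A cold count alone could therefore lead you to assign the entire block to later steps.

1. Preincubate aliquots of one virus stock for two hours with decoy, buffer or inactive control protein. The last controls for simply adding protein.
2. Apply the same dose for 20 minutes at 37°C, 20 minutes on ice and 90 minutes on ice. The warm wells are essential, and the two cold times reveal slow binding that eventually catches up.
3. Wash and fix half the wells from every condition immediately. These show attachment before much subsequent loss can occur.
4. Give the remaining wells medium containing the same treatment, and fix after 100 minutes at 37°C. This chase allows penetration.
5. Stain and image all wells identically, so that detection differences cannot pass for temperature effects.
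6. Count all particles per cell. Separately calculate the fraction of capsids lacking envelope after the chase, because fewer particles and poorer penetration are different defects. Expect this fraction to drop to about a quarter of control in the warm arm.
7. For the chased warm wells, multiply the treated-to-control count ratio by the corresponding penetrated-fraction ratio. This estimates relative capsid delivery.
8. Complete the record from the pattern of counts. Enter impaired attachment missed by ice for an immediate deficit found only at 37°C. Enter detachment or degradation for a deficit found only after the chase. For a cold deficit at 20 minutes that is gone by 90, enter slowed attachment and adopt the shorter assay. With no deficit anywhere, retain the usual cold assay. In every case, enter the penetration result on its own line.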